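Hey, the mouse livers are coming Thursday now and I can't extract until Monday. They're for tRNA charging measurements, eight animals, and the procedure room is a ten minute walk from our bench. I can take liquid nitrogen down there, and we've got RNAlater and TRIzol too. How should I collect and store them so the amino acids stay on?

Take the liquid nitrogen down, snap-freeze the livers on the spot and keep them at −80 °C. They'll be fine until Monday. Skip the RNAlater, which penetrates too slowly to preserve charging.

Do one animal at a time and take the liver first, because charging changes quickly once circulation stops. Use the fastest approved euthanasia method, avoiding CO2 if your protocol allows. Cut a few 50 to 100 mg pieces from the same lobe and freeze them immediately, ideally within a minute, using prechilled clamps if you have them. Transfer to cold, prelabelled cryovials and carry them back in nitrogen or on dry ice. Keep feeding status consistent and alternate between groups.

On Monday, grind each piece under nitrogen and homogenise the still-frozen powder straight into cold TRIzol, about 1 mL per 50 mg. Don't let it thaw first. Keep the extraction cold, wash the pellet with 75% ethanol containing a little acidic acetate, and dissolve on ice in 10 mM sodium acetate, pH 4.5 to 5, with 1 mM EDTA. Skip the usual 55 to 60 °C dissolving step, since heat strips off amino acids.

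Store the RNA in single-use aliquots at −80 °C, and keep the spare liver pieces in separate tubes so that a failed extraction doesn't cost you an animal.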